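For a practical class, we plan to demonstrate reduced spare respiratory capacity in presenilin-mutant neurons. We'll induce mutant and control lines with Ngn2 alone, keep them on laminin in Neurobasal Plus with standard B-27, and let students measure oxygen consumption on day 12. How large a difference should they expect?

You're asking a weakness to show in cells that have always been sheltered. When a culture lacks whatever makes a defect matter, the defect looks small. Tuberculosis strains with a faulty methionine-making enzyme, for instance, reveal their extra sulfonamide sensitivity once vitamin B12 shuts off the backup enzyme.

Your missing condition is probably oxidative stress, which the antioxidants in B-27 buffer. The students may see no deficit and decide that the mutation is harmless.

Since that medium can hide lost spare capacity, move all lines into 2% B-27 minus antioxidants on day 5 as your primary condition. Hold the class on day 20, or co-induce miR-9/9* and miR-124 if it must be day 12. Results vary between labs, so rehearse with complete B-27 wells alongside before promising a difference.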